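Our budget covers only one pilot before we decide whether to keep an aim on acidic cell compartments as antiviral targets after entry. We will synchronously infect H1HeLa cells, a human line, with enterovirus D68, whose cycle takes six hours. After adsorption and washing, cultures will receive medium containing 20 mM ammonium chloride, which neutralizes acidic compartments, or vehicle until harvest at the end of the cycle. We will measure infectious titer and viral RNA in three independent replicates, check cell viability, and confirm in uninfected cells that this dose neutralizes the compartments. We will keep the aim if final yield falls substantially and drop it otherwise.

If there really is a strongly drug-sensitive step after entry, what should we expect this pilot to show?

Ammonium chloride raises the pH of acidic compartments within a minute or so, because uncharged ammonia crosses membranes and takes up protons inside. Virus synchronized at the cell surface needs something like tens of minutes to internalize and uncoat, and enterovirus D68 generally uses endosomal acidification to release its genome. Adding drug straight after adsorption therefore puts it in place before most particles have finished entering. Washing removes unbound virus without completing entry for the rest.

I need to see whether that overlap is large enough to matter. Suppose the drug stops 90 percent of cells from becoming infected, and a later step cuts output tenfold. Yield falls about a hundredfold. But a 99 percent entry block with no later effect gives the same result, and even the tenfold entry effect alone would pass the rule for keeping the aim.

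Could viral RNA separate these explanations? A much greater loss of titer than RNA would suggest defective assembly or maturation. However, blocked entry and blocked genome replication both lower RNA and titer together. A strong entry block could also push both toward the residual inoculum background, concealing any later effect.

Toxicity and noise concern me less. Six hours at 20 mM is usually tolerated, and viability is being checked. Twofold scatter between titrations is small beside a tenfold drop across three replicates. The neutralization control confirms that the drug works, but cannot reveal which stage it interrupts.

The rule also drops the aim if nothing happens, so would a normal yield be trustworthy? Entry might only be slowed, leaving time to catch up. A later step would then meet cells that had spent hours in the drug, which need not behave like freshly treated cells. That is as far as deduction takes me. It took experimental results to show that continuous ammonium chloride can leave final titer and RNA normal, while the same dose first given during exponential growth sharply reduces yield. Adaptation is a possible but unproven cause, and support for the pattern is limited.

Your pilot could therefore show essentially nothing even with a strongly sensitive step present. I would keep immediate addition as a comparison and base the decision on separate cultures first treated at two, three and four hours, all harvested at six. Match the medium changes in the controls. These later starts also largely bypass uncoating, so a large drop would support the aim. I am fairly confident that continuous treatment alone cannot settle it.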